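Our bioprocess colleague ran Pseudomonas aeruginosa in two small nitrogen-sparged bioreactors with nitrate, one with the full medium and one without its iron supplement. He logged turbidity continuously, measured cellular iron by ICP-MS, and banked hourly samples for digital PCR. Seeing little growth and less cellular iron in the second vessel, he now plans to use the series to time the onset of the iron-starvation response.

There may be little onset to find. On nitrate, cells denied iron stall and become iron-poor while PrrF and pvdS barely move, so neither of his readings establishes a response.

He should rerun both vessels with 5 µM Fe(II) and 1 mM calcium, giving one 10 µM calprotectin and the other buffer. This Fe(II)-sequestering protein typically sustains growth while sharply inducing both transcripts, although it binds other metals too. Reports are inconsistent across labs, so he should first confirm rising viable counts and PrrF in an 8-hour vial test.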